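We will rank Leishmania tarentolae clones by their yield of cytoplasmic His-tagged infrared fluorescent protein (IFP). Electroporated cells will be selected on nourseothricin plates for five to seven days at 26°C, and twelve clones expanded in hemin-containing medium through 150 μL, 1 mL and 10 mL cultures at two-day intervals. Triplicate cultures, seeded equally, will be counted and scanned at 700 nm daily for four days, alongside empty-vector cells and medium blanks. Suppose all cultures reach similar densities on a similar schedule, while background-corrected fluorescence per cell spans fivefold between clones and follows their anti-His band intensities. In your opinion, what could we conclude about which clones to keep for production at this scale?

Keep the clones with the highest background-corrected fluorescence per cell. Take the best forward for production and freeze the next one or two as backups. At this scale, the brightest should yield roughly five times as much IFP per millilitre as the dimmest.

Yield per culture is the amount of protein per cell multiplied by the number of cells. Because all cultures reach similar densities on a similar schedule, the second term is about equal, and the ranking per cell is also the ranking per volume and per day. The medium blanks and empty-vector cells account for signal that does not come from IFP. The agreement with anti-His band intensities gives independent support that brighter clones contain more tagged protein, so differences in chromophore loading are not driving the order.

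One might ask whether IFP accumulating in the cytoplasm harms the cells, which could make the brightest clone a poor producer overall. For that to change the choice, high expressers would have to grow more slowly, plateau lower or decline early, and by enough to erode a lead of up to fivefold. The daily counts in equally seeded triplicates would reveal a cost of that size. Instead, bright clones keep pace with both dim clones and empty-vector cells over all four days, having already passed through selection and three expansion steps. Toxicity is therefore no reason to prefer a middling expresser under these conditions.

The design supports the decision without further experiments. Where the leading clones differ by less than the spread among their triplicates, treat them as equivalent. Freeze early-passage stocks, grow the chosen clone in the same hemin-containing medium at 26°C, and harvest on the day when its total corrected fluorescence per millilitre is highest.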